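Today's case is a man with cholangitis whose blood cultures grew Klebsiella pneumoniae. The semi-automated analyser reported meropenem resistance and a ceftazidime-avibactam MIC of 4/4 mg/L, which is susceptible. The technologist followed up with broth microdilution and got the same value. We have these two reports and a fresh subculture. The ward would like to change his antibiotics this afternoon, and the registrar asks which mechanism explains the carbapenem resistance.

Many of you will reason that avibactam cannot inhibit metallo-β-lactamases, so class B is out. But these enzymes, the MBLs, need zinc, and test media may hold only about 0.02 mM. That appears too little for some producers to show resistance. Both of our methods can share this weakness, and routine quality control will not expose it.

So first, write down KPC, OXA-48-like enzymes, and ESBL or AmpC with porin loss as the favourites, and MBLs as "less likely, not excluded". The share of gene carriers that look susceptible varies between collections, from none to approaching a quarter.

Second, and this matters most, run PCR or a lateral flow assay for NDM, VIM and IMP before he starts ceftazidime-avibactam. Do that whatever the species.

Third, if you have neither assay, or gene and phenotype conflict, use the EDTA-modified carbapenem inactivation method. Suspend the isolate in broth with and without 5 mM EDTA, and incubate a 10 µg meropenem disk in each for four hours. Move the disks to a susceptible E. coli lawn overnight. Provided the tube without EDTA shows carbapenemase activity, a zone at least 5 mm wider with EDTA indicates an MBL. An accompanying serine carbapenemase can hide that difference. Check activity before you blame zinc, because a susceptible carrier may simply have a broken gene, which sequencing can show.

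Fourth, if you find an MBL, mark the susceptible result unreliable and ring the ward. Whether he would respond is unsettled, since infected tissue can lack zinc too.

Finally, to investigate an active enzyme, run replicate MICs with and without zinc sulfate, adding several concentrations from about 0.07 to 0.17 mM. Include control strains and growth controls. Resistance often appears, though the evidence is thin and an unchanged MIC excludes nothing. Keep these unvalidated media out of routine reporting, as they may distort results for other drugs.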